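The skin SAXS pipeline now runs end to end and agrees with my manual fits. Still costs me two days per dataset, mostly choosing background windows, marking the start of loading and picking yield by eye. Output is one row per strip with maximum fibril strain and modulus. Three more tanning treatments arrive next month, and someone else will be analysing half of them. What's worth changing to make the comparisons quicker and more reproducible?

Turn those three manual choices into fixed rules in one shared settings file, and review only the strips that fail a check. Your manual results give you a ready reference for tuning the rules.

Start with loading onset, because it sets the zero for both tissue strain and D-period. I'd use a small fixed stress, around 1% of a typical peak and at least five times the baseline noise, sustained for several points. Take the reference D-period from the frames just before it. Extrapolating the linear region back to zero stress is an alternative if slack makes that unstable, but it discards the toe region, which tanning may change.

For the background, define windows on either side of one strong collagen order, positioned relative to the fitted peak centre so that they follow it during stretching. Fit the peak and a local power-law background together. Tanning changes both spacing and relative peak intensities, so check that your chosen order is usable in all three new treatments before freezing the settings.

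If yield only serves to bound the modulus fit, drop it and take the steepest slope over a fixed strain window, starting with a width of about five percentage points. If you need yield itself, or it sets the cutoff for maximum fibril strain, use the point where the smoothed tangent modulus falls to about 80% of its peak, and allow "no yield" as a result. Take maximum fibril strain from a three-frame running median before rupture, so one poor fit cannot set it.

Export the reference and maximum D-periods too, since a larger fibril strain can mean either starting shorter or reaching a longer period. Compare the references between treatments first. If the shift is small beside the extension under load, strain is adequate. Otherwise, compare maximum D and the slope of stress against D in MPa/nm, with percentage strain alongside.

Have the pipeline save a diagnostic plot per strip and flag weak peaks, poor fits and sudden force drops. Add hide, orientation, settings version and any override reason to each row, since strips from one hide aren't independent replicates.

Before next month, both of you should run the same ten old strips, including some awkward ones, and tighten any rule you override differently. Then split the new strips randomly within each treatment, with coded names, so an analyst difference can't pass for a tanning effect.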